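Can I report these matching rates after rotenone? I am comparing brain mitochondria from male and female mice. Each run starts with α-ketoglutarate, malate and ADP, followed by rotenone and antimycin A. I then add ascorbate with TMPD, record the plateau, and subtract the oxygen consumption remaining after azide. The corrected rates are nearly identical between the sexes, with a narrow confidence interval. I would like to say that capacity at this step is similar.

Rejecting these runs because of the α-ketoglutarate would waste a valid comparison. That substrate is a concern when the later rate depends on succinate. Despite rotenone, it can suppress respiration and mask group differences, probably because oxaloacetate inhibits complex II, so such comparisons need glutamate instead.

Your electron donor is ascorbate with TMPD, which feeds cytochrome c and complex IV, bypassing complex II entirely. Go ahead and report similar complex IV-linked capacity, giving the azide-sensitive rates per milligram of protein and the confidence interval, with each mouse as one replicate.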